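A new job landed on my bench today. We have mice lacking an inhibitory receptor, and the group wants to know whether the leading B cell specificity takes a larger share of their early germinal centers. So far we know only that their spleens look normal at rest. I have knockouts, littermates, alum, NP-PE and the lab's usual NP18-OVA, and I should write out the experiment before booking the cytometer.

A larger share has to come from someone. With NP18-OVA, avidity favors NP binders so heavily that OVA binders barely appear, and a real effect could look like nothing. My most important decision is therefore to lower the hapten density until there are two visible competitors.

I will combine NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at about 1:1, 5:1 and 10:1 molar ratios. After a night at room temperature, I will clear the precipitate and dialyze into PBS. NP per OVA is approximately (A430/4230)/(A280/30590), and I want values near 3 and 9.

Those numbers are nominal, so each batch goes into wild-type mice first: 100 µg intraperitoneally, 1:1 with alum, with spleens taken on day 8. I need one conjugate where OVA leads and one where NP leads, with the loser still easy to count.

Both genotypes then get each conjugate. Within live B220+ Fas+ GL7+ cells, I will measure NP-PE and OVA tetramer binding in parallel tubes, since both use PE. The tetramer must be fresh, made from OVA bearing about one biotin and streptavidin-PE at 4.1:1 molar, for two hours on ice.

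My readout per mouse is the normally dominant frequency divided by the subdominant one. I will also record both frequencies, their sum and germinal center size. If the receptor restrains dominance, knockouts should lean further toward OVA with one conjugate and toward NP with the other. Leaning toward NP both times would suggest a repertoire or antigen-specific effect. I will check naive precursors, serum IgG1 to both targets and, by ELISA, preservation of OVA epitopes.

B cell-specific deletion comes next, though it may reproduce only part of an effect. Mixed chimeras test mutant against wild-type fitness and could miss this, especially with dense antigen. The approach rests on one gene at day 8, so I will claim nothing about later selection or sequence diversity.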